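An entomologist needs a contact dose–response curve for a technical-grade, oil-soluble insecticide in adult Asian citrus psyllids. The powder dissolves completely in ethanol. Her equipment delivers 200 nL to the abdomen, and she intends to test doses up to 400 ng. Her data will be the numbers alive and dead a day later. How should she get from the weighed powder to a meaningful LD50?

Start with what produces a death. The recorded dose, D, lands on the outside of the insect, but only some fraction, f, gets in. In a simple model, mortality depends on fD. If an internal dose L kills half the insects, then the observed LD50 is L/f.

Mortality counts therefore cannot distinguish a weak compound from a poorly delivered one. Complete dissolution ensures that D is right but does not ensure a useful f. Raising D leaves the ambiguity unresolved.

A trace of nonionic surfactant can lower the observed LD50 tenfold or more, enough to turn a flat response into a full curve. It probably raises f by improving spreading and uptake on wax. The procedure follows from this.

1. Include surfactant before changing anything else. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol, then dilute a hundredfold in ethanol to reach 0.01%.
2. Dissolve the powder in that vehicle. Since ng/nL equals mg/mL, 400 ng in 200 nL requires 2 mg/mL.
3. Because surfactant may affect f, hold it constant. Use the same vehicle to prepare 133, 44, 15 and 4.9 ng doses, and recenter after a pilot.
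4. Treat about ten chilled adults per dose in each of three cohorts. Give controls the vehicle, including Tween-80.
5. Count deaths at 24 hours. If a proportion C dies in controls, only 1 − C remains for the compound to kill, so treated mortality T becomes (T − C)/(1 − C). Require C below 0.10.
6. Fit corrected mortality against log dose, and report the LD50 with its vehicle.

The uptake explanation is unmeasured, the evidence covers few compounds, and 0.01% is not a proven optimum. Check the benefit with matched doses in both vehicles, each with its own control. If neither kills, proceed to other adjuvants or solvents, higher doses, synergists or injection.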